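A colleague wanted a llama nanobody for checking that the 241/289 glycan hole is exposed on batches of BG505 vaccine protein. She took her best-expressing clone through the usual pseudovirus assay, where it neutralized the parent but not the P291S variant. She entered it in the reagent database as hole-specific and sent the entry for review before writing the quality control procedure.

Compare the clone across individual 241, 289 and 465 knock-ins and C3/V4 mutants before approving this label. A C3/V4 binder can also fail against P291S, leaving the batch test monitoring the wrong surface.

Look for IC50 increases above twofold. Sensitivity to 241 with C3/V4 changes tolerated favors the hole, once imaging excludes fusion-peptide binding. Sensitivity at 357–360 or 396 suggests C3/V4 when glycans 339/392 matter and 241 does not, or C3/465 when 465 is the only disruptive knock-in. That last distinction is unproven, and these patterns come from conventional antibodies, so check the nanobody's footprint.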